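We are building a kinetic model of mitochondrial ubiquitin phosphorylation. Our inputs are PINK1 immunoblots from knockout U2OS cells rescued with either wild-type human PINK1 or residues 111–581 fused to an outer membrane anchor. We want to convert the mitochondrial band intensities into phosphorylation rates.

A band counts active and inactive molecules alike, so at fixed substrate, rate ∝ abundance × active fraction. That fraction appears to depend on delivery through the TOM import complex and an intact helix, starting at Ile111, packed against the C-terminal extension. Anchoring bypasses TOM. The product can therefore approach zero despite abundant protein, even after depolarization and despite reported Parkin recruitment. Provisionally assign the fusion little or no activity. Evidence is narrow and laboratories disagree, so before fitting, blot both lines for phospho-Ser65 ubiquitin after three hours of vehicle or 10 µM CCCP.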